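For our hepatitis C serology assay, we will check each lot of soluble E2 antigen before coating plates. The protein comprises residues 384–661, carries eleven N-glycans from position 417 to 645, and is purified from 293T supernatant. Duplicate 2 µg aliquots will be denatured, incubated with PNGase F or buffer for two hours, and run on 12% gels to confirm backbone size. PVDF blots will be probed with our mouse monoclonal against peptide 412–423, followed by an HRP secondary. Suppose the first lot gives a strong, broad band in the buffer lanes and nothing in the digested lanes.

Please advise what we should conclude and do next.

An empty digested lane could mean that the E2 has gone, or that it is still there and your antibody no longer recognises it. This blot cannot distinguish the two, and there is a specific reason to suspect the second. PNGase F converts each glycosylated asparagine to aspartate as it removes the sugar. Your 412–423 peptide includes the glycosylation site at 417 and normally another at 423, so digestion changes the sequence and charge of the very region being detected. An antibody raised against the ordinary peptide may tolerate the glycans yet fail on the aspartates. I think that is the likeliest explanation, though it depends on which residues this clone contacts.

Proteolysis is possible, but a protease in the lot should also have attacked the denatured protein incubated in buffer, so it would probably have to come with the enzyme or act only after deglycosylation. Aggregation of the stripped protein is another possibility, although complete loss is unlikely in SDS. A backbone of roughly 31 kDa, plus any tag, should resolve on a 12% gel and bind PVDF well, and a local transfer fault would hardly select both digested lanes. Meanwhile, the strong, broad control band is what heterogeneously glycosylated E2 should give.

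Do not reject the lot on this result, but treat its backbone size as unconfirmed. Repeat the blot with an antibody against a linear E2 epitope containing no glycosylation site, or against the purification tag if there is one. That is easier to interpret than a protein stain, because PNGase F itself runs near the expected product. If a compact band appears at the predicted size, proceed to coating and use that antibody for future lot checks.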